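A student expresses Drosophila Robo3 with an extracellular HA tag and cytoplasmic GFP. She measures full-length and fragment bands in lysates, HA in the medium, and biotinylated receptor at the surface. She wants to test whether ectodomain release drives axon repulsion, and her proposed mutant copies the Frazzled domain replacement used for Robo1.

Each cut converts full-length receptor, L, into a GFP-bearing fragment, F. Resistance should therefore lower F/(F + L) and released HA.

Repulsion also depends on surface receptor, which RPTP69d increases. Isolating shedding thus requires preserving RPTP69d binding and the gain G = (surface/total with RPTP69d)/(surface/total without it).

In cultured cells, the Frazzled swap fails both conditions for Robo3: cleavage persists, while detectable binding and the gain disappear.

It follows that she should map Robo3's own cut, mutate narrowly, and demand reduced cleavage with normal co-immunoprecipitation and G. Whether such a mutant exists remains untested.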